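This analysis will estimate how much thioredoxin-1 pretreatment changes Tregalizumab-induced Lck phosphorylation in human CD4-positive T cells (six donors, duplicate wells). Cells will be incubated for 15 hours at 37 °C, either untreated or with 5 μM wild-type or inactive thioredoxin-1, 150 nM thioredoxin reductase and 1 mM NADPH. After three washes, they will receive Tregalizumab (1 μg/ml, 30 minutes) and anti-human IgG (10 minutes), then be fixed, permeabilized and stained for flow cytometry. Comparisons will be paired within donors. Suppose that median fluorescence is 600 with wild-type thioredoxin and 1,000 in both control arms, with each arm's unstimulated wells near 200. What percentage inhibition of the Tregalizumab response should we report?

The straightforward reading is 50% inhibition. Subtracting each arm's unstimulated signal leaves a response of 800 in the controls and 400 after wild-type thioredoxin. Comparing the raw values would give 40%, which understates the effect by counting background as part of the response.

Could 15 hours in a reducing mixture simply leave the cells unfit to signal, or spoil the staining? To distort this estimate, the loss would have to come from the incubation, the supporting reagents or carryover into the assay. The inactive-thioredoxin arm receives the same reductase, NADPH and protein load for the same time, yet responds as strongly as untreated cells. Three washes leave very little enzyme to attack the antibodies added afterwards, and the unstimulated signal has not shifted. Thioredoxin also acts mainly on accessible surface disulfides, and 5 μM is a mild exposure that is unlikely to poison T cells. Any surface changes that weaken the response are part of the effect being measured, since this estimate does not require that all of it arise from lost antibody binding.

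The straightforward reading therefore holds. We will average the duplicates, calculate background-subtracted inhibition within each donor against the inactive-thioredoxin arm, and give the mean and confidence interval across the six donors. On these values, we will report that active thioredoxin-1 pretreatment inhibits Tregalizumab-induced Lck phosphorylation by 50%.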